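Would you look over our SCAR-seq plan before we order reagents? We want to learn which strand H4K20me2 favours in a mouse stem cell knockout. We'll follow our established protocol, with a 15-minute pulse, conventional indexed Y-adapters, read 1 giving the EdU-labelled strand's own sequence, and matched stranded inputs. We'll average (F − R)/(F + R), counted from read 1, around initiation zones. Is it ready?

Assigning a strand from a score's sign goes wrong if the reads stand for the opposite strand, because leading and lagging then trade places unnoticed. That is reported for IDT xGen UDI-UMI libraries, which call for (R − F)/(R + F), confirmed with a sample of known bias.

For that to affect you, though, the read you count would have to be complementary to the nascent strand. In your established protocol it matches that strand, so nascent forward fragments land in F, as your formula requires. Changing the sign would introduce an error.

Go ahead as written. Subtract the inputs, keep (F − R)/(F + R), and read negative scores left of initiation zones with positive scores to their right as leading bias.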